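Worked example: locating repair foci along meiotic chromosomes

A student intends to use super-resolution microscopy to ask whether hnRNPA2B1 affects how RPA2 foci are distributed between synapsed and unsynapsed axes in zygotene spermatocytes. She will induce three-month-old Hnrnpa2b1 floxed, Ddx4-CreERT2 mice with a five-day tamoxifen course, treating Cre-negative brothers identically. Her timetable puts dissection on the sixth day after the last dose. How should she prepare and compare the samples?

A collection date must be judged against the cell stage being measured. In this mouse, a six-day wait is a poor choice for work on pachytene. Most spermatocytes have lost the protein by the second day after dosing, and apoptosis then strips out deficient cells, especially late in pachytene. Four days further on, very few late pachytene cells survive, and the pachytene population as a whole is mainly protein-positive. Anyone studying those stages should dissect on day 2.

The student, however, is examining zygotene. These cells remain depleted on day 6, and defects in their RPA2 foci can be measured directly. The ordinary procedure applies.

First, she fixes part of each testis for sections and stains for hnRNPA2B1 and SYCP3, using peanut agglutinin to identify tubule stages. This provides the routine confirmation that zygotene cells in each knockout lack the protein, with the brothers serving as positive staining controls.

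Second, she swells tubules from the remaining tissue in hypotonic buffer, releases the cells, and spreads them on slides coated with paraformaldehyde and detergent. The slides dry slowly in a humid chamber.

Third, she labels SYCP3 to trace the axes, SYCP1 to mark synapsed segments, and RPA2 to reveal the foci. Both genotypes go through the same staining batch, and the slides are coded.

Fourth, she selects intact, partly synapsed nuclei from the axis channels alone and images them under constant conditions. In each nucleus she measures synapsed and unsynapsed axis length, counts the foci on each, and divides count by length.

Finally, she compares these densities between nuclei with similar degrees of synapsis, since RPA2 patterns change as zygotene advances. Each animal contributes one mean for each type of axis to the statistical test.

Her timetable supplies the deficient cells that her question requires, and she should dissect on the sixth day as planned.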